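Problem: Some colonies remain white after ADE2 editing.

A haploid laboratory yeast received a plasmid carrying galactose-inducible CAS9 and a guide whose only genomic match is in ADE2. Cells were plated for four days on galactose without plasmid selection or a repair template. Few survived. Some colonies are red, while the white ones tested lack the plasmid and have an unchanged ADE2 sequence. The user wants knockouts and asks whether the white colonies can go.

Treat these white colonies as ordinary unedited escapers and discard them.

Survivors without CAS9 deserve a closer look when a guide cuts a dispersed repeat family in a diploid. There, widespread breaks cause loss of heterozygosity and aneuploidy, which probably remove a heterozygous CAS9 copy while reshaping the rest of the genome. Those survivors typically carry several alterations despite lacking the gene.

This guide has a single target in a haploid, so that route to hidden rearrangements is absent. Plasmids are routinely lost without selection, and a cell that lost this one before induction simply grows uncut. You have also read the only target and found it intact.

Continue with the normal screen.

1. Restreak red colonies to obtain pure clones.
2. Amplify and sequence the ADE2 target, and choose clones with a frameshift.
3. Grow those clones without selection, confirm that the plasmid is gone, and freeze them.

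If white colonies crowd the next experiment, maintain plasmid selection both in the starter culture and on the induction plates.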